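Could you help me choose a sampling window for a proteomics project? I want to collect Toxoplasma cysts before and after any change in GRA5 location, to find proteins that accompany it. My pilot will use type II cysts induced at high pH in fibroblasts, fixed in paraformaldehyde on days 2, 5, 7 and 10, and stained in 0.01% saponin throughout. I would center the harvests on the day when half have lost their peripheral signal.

First change the pilot so that saponin touches the scoring coverslips only once, for 10 minutes at 0.01%. With your present buffers, peripheral GRA5 disappears from roughly one cyst in five at a week and from a majority at day 10, probably through extraction. You would get a halfway point and spend your proteomics budget on a transition created during staining.

At each age, fix in 4% paraformaldehyde for 10 minutes, quench with 0.1 M glycine, give the pulse, and finish all incubations and washes without detergent. This retains the peripheral signal. Score it on coded images taken at constant settings.

Keep a sister coverslip in 0.01% saponin with 3% fetal bovine serum, starting with 30 minutes at room temperature. You need it for Dolichos wall staining on day 2, when the pulse fails to reveal the wall. It also shows matrix puncta, which might be a genuine pool.

Should the pulsed series decline, confirm movement with tagged GRA5 and no detergent before scheduling harvests. Otherwise, drop the before-and-after design and choose samples by cyst age.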